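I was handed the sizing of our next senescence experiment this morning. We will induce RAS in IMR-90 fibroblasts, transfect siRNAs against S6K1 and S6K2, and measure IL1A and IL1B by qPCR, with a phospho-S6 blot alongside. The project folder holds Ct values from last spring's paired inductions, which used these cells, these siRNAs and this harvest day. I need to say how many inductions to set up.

Can I borrow the spring effect size? That would mislead me if we were moving to LY2584702, which suppresses phospho-S6 yet lowers these transcripts much less than knockdown does. But we are repeating the same knockdown with the same endpoints, so the estimate applies.

I will take the mean δ and standard deviation s of the paired ΔCt differences and set up about 9.5(s/δ)² + 3 inductions, using whichever gene needs more. That gives 80% power at two-sided α = 0.025 per gene. As usual, I will confirm depletion by blotting for both kinases.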